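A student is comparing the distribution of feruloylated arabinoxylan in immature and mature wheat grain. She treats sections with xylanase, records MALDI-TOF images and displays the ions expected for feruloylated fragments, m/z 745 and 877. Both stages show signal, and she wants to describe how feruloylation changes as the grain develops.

**Can she read the immature images as ferulate maps?**

She cannot yet. Immature arabinoxylan is highly acetylated, and the M+2 isotopes of acetylated fragments at 743 and 875 overwhelm the weak feruloylated peaks, exaggerating early feruloylation.

**What should she do differently?**

She should digest fresh sections, preferably from both stages, with xylanase plus a ferulate-sparing acetylxylan esterase. This removes the interfering acetyl groups, whereas alkali would remove ferulate along with them.

**How will she recognize success?**

The peaks at 743 and 875 will be absent, while those at 745 and 877 will still be detectable.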